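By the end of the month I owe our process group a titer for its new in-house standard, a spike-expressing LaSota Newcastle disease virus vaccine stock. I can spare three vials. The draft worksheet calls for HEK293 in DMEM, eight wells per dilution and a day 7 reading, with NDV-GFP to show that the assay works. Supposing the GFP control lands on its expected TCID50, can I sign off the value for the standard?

I can't sign on that basis. NDV-GFP causes strong damage and gives similar day 7 titers on HEK293 in DMEM and Vero in VP-SFM. The spike vector reads lower on the HEK293 setup. My control would pass while I gave the standard a low value.

Could I just look harder? On HEK293 this vector mostly rounds scattered cells, so I might be missing infected wells. But it might instead infect or spread less well there, and careful scoring would not fix that. Vero in VP-SFM is more sensitive either way, so I will change both cells and medium. I have no need to spend vials demonstrating a gap that is already known for this vector.

My revised worksheet has these steps:

1. I seed 96-well plates with 15,000 adherent Vero cells per well in 100 µL VP-SFM with 4 mM GlutaMAX.
2. The next day, I make a separate tenfold series from each vial in medium containing 1 µg/mL trypsin.
3. I replace the medium with 100 µL of each dilution, using eight wells apiece and keeping uninfected controls.
4. I incubate at 37 °C in 5% CO2.
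5. On days 4 and 7, I score rounding, aggregates and monolayer disruption.
6. I calculate by Spearman–Kärber. For these steps and volumes, log10 TCID50/mL = x + S + 0.5, where 10^−x is the last fully positive dilution and S sums the positive fractions from that dilution onward.

I expect a coefficient of variation of about 35%, so modest differences among vials won't worry me. Alamar blue would make the reading more objective, but it gives similar titers with no demonstrated gain in sensitivity, so I will score by eye.

I will start the Vero cultures this week, judge the assay by the spike vials themselves, and sign off the geometric mean of their three day 7 titers.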